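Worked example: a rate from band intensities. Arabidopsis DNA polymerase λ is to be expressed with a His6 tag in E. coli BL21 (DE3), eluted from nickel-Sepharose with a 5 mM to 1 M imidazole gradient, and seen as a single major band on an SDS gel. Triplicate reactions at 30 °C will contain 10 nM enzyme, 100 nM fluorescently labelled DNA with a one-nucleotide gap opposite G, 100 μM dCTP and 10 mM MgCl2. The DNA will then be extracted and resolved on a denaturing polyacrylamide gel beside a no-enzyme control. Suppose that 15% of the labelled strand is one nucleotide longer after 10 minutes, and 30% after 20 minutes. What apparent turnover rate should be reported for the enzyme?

Let's turn the bands into concentrations. With 100 nM DNA, 15% extension is 15 nM product at 10 minutes, and 30% is 30 nM at 20 minutes. Both give 1.5 nM per minute. The line passes through the origin, so we see no appreciable burst or slowing, and 30 nM product from 10 nM enzyme represents three turnovers on average. We use at most 0.03% of the dCTP. Extraction losses should affect the two nearly identical strands equally, preserving their ratio.

Before dividing, we should ask whose activity this is. An E. coli polymerase could fill the same gap, and neither a single major band nor the no-enzyme control excludes it. We need 0.025 nM product per second. If a contaminant recycled on this substrate at roughly 0.1–1 per second, it would have to make up about 0.25–2.5% of the enzyme molecules to supply that. A gel could miss this much, but host polymerases start out scarce relative to an overexpressed protein, lack the tag, and should mostly leave in the flow-through or early gradient. As a rough estimate, a starting ratio of 1% and several hundredfold enrichment would leave a few thousandths of a percent, well short of what we need. Meanwhile, filling a one-nucleotide gap is exactly what polymerase λ does. Host activity is therefore unlikely to dominate, although an identically purified active-site mutant would be the direct check.

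We divide 1.5 nM per minute by 10 nM enzyme and report an apparent turnover rate of 0.15 per minute, or 0.0025 per second, at 30 °C with 100 nM gapped DNA and 100 μM dCTP. We call it apparent because it is based on total enzyme at one set of substrate concentrations, and it includes product release as well as nucleotide insertion.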